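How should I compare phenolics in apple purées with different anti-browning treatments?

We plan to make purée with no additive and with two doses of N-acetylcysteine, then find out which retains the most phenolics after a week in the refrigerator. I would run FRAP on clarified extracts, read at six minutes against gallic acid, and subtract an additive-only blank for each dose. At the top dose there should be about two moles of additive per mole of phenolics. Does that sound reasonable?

Best answer: That design could credit the additive with preserving phenolics that aren't there. N-acetylcysteine is a thiol, and at your top ratio, small thiols roughly double a phenol's FRAP reading in defined solutions. An extreme pair gives almost five times the signal. This happens even when the thiol alone hardly registers, so your blanks cannot correct it.

Apple extract won't necessarily show the same inflation, so measure three tubes: extract, cysteine at your expected thiol level (or about 6 µM final), and the two combined at those same final concentrations. A combined reading more than about 10% above the sum rules out plain FRAP.

To get phenolics in that event, determine the free thiol and add mercury(II) acetate at 2.5 moles per mole, ahead of the reagent. Going higher clouds the solution. Mercury is very toxic, so arrange hazardous-waste collection.

CUPRAC gives an additive total with small thiols, but that total would include your additive. Since you want phenolics, mask the extracts if they fail the spike, and rank the treatments once a repeat spike passes.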